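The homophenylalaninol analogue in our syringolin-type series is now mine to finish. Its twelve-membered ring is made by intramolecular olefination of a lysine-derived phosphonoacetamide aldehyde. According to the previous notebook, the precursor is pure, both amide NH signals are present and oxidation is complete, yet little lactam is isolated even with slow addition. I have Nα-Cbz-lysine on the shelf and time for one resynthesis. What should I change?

The standard move is to bend the chain by putting 2,4-dimethoxybenzyl (Dmb) on its central amide. Here that nitrogen neighbors the aldehyde, and Dmb can prevent closure outright, probably by obstructing attack. I need it on the lysine ε-nitrogen, installed before acylation.

I'll alkylate my Cbz-lysine with 2,4-dimethoxybenzaldehyde (1.3 equivalents), NaBH₃CN and acetic acid (methanol, 40 °C, overnight). The isolated solid gets diethylphosphonoacetyl imidazolide (2 equivalents, Na₂CO₃, aqueous dioxane), followed by homophenylalaninol (PyAOP, DIPEA).

After Dess–Martin oxidation (1.2 equivalents, dichloromethane, 90 minutes) and thiosulfate/bicarbonate washing, I'll drip the aldehyde over two hours into Zn(OTf)₂/TMEDA/triethylamine (2.2/1.2/4 equivalents) in THF, reaching about 5 mM. It stirs overnight at ambient temperature. Deprotection takes four hours in 9:1 TFA/thioanisole at 50 °C.

Because the placement rule rests on little direct evidence, I'll cyclize an aliquot first. I want the aldehyde gone, a monomer mass and a vinyl coupling close to 15 Hz.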